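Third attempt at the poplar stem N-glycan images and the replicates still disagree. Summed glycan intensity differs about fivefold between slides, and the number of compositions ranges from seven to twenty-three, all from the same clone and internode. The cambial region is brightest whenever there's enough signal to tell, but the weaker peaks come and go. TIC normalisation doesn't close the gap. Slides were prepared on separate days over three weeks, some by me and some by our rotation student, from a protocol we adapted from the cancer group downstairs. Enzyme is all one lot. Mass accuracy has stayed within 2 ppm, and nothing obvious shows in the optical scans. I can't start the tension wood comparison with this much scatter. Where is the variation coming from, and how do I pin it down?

My best bet is day-to-day variation in the digestion, especially humidity. A consistent cambial pattern with weak peaks coming and going suggests that overall yield is changing, so seven versus twenty-three compositions is probably the same problem as the fivefold spread. TIC normalisation can't restore undetected peaks, and TIC is often mostly matrix anyway.

First, list signal against date, operator, section age and enzyme aliquot. Then watch each other prepare a slide, since adapted protocols leave much unwritten. I'd check these in order:

- Incubation humidity may vary. Use one sealed box with a measured water volume, prewarmed for 30 minutes at 37°C, and fix the incubation time. Look for light fog without droplets.
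- Enzyme activity or delivery may differ even within one lot. Make single-use aliquots, check buffer pH and measure sprayer flow. If you inherited PNGase F, switch to an acidic PNGase before optimising, because F misses core alpha-1,3-fucosylated plant glycans.
- Retrieval and washing may be inconsistent. Use fresh solutions and standardise temperature, duration and cooling. Mammalian protocols usually follow acidic retrieval with a water exchange, but PNGase H+ needs low pH, so with that enzyme dry the slides directly. This may not matter in every prep, so compare a rinsed and an unrinsed slide.
- Matrix coating or instrument sensitivity may drift despite good mass accuracy. Weigh slides before and after coating, and fix the laser settings.

To separate these, have each of you prepare two slides of serial sections on one day, repeat on a second day, and acquire them all together. Before the enzyme step, spot every slide with horseradish peroxidase and, separately, a free glycan standard.

If the free standard varies, suspect matrix or instrument. If it holds while peroxidase varies, it's digestion. If both hold and only tissue varies, look at retrieval, washing and the sections themselves. I'd aim for a CV of about 20% or less on the major glycans.

You needn't eliminate all the scatter before starting. Mount tension and control wood on the same slide, add an internal standard to the matrix, and compare relative abundances of consistently detected glycans, with slide as a blocking factor and trees as replicates.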